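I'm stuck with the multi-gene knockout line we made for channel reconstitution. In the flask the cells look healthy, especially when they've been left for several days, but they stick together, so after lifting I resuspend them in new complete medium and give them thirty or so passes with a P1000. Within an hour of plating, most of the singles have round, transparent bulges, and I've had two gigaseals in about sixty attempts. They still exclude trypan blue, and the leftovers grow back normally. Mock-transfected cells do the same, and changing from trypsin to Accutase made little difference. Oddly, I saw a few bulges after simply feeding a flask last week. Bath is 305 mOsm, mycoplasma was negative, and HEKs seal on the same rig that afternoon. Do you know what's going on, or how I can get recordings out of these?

My best bet is blebbing triggered by the fresh medium and worsened by pipetting, which would explain bulges after feeding alone. The eHAP knockout line BeHAPe behaves this way, probably through an off-target mutation. Conditioned medium and low shear partly relieve it, and are worth testing in yours.

Leave a confluent flask unfed for a week, filter the medium at 0.22 µm and store it at 4°C. Younger spent medium may do meanwhile. The day before recording, lift subconfluent cells with Versene or Accutase, spin gently, and wash and resuspend in conditioned medium. Pass them through 10 µm nylon mesh, which replaces most pipetting, whereas a 40 µm strainer lets clusters through. Plate sparsely in conditioned medium across several plastic dishes (pilot poly-lysine coverslips first), and don't feed. Patch smooth cells 12 to 16 hours later, allowing each dish about 30 minutes in bath.

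To check the trigger, give undisturbed wells fresh complete medium, conditioned medium, serum-free medium, or fresh medium after 30 minutes in 10 µM Y-27632, a ROCK inhibitor. Keep all of them warm and equilibrated, and watch for an hour. Protection by the inhibitor would suggest contraction, which serum lipids such as LPA can drive. If every well blebs, suspect shear or a temperature or pH change.

If blebs persist, try Y-27632 from before lifting through to sealing, or 10 to 25 µM para-aminoblebbistatin, checking in HEKs that the drug leaves your current alone. Making the bath about 30 mOsm hypertonic with sucrose can also help, particularly if you deleted volume-regulating channels. Failing that, try another clone.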